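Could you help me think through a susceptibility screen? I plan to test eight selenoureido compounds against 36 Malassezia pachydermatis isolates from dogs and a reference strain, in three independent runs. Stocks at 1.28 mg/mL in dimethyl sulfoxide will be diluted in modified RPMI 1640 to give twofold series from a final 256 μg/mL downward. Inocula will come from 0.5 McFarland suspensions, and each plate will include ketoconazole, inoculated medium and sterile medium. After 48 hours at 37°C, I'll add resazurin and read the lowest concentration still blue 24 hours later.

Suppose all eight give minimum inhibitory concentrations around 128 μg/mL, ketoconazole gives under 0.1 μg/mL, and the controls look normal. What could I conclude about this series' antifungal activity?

Eight different compounds giving the same high endpoint makes me look at what their wells share, which is the solvent. Dimethyl sulfoxide (DMSO) at 1% or less is generally tolerated, but your dilutions go far beyond that. Getting 256 μg/mL from a 1.28 mg/mL stock is only a fivefold dilution, so the top well contains 20% DMSO. The 128 μg/mL well contains 10%, and the 64 μg/mL well contains 5%.

Yeast growth usually slows at a few percent DMSO and can stop at roughly 10%, so completely inactive compounds could give exactly your result. The controls would still look normal, because the inoculated medium has no solvent and ketoconazole reaches its endpoint where very little remains.

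Repeat the screen with stocks at 25.6 mg/mL, making the twofold series in DMSO and diluting each step 100-fold overall so that every well contains 1%. Include a matching solvent growth control, and lower the top concentration if solubility requires it. A DMSO-only series from 20% downward would show whether solvent alone reproduces the original endpoint.

As designed, the screen would not establish any antifungal activity for this series. Growth at 64 μg/mL would tell you that none of the compounds is potent under these conditions, and the inhibition at 128 μg/mL would most likely be due largely or entirely to DMSO.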